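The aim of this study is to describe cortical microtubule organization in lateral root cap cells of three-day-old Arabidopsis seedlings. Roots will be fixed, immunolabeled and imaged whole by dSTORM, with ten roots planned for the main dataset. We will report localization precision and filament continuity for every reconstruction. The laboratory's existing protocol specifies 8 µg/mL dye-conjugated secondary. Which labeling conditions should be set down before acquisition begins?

Localization precision depends on collecting many photons against low background. In whole-mount Arabidopsis roots, excess fluorescent secondary elevates background and worsens precision. According to bench experience, rather than matched data, 1-10 µg/mL can produce no discernible microtubules.

Our default will therefore be 1.0 µg/mL primary with 0.04 µg/mL secondary. As results are inconsistent between laboratories, the first run will compare matched roots at 0.04, 0.1 and 8 µg/mL secondary. We expect the dilute conditions to perform best, and will acquire the main dataset at the most precise concentration that preserves continuous filaments.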